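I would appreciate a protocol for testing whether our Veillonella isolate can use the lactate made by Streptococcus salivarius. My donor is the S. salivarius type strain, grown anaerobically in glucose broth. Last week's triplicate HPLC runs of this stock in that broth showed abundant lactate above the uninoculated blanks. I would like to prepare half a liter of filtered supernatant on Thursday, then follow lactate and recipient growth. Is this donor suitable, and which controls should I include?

Yes, keep your donor and prepare the batch on Thursday. A type strain misleads when it has lost the function for which it is supposed to represent its species. That happens with Gardnerella vaginalis ATCC 14018, whose pyruvate formate-lyase gene contains an early stop. It supplies no detectable formate to potential consumers, although UPII 315-A does. Your HPLC runs already settle that concern, because this very stock secretes your target product in the broth you will use. There is no need to screen replacements.

1. Grow the half liter under last week's conditions, with some uninoculated broth beside it.
2. Spin out the cells and measure the pH. Bring it near neutrality if necessary, since acidity could inhibit Veillonella and hide its ability to feed.
3. Filter-sterilize the liquid, let it equilibrate in the anaerobic chamber, and save a sample for the starting lactate concentration.
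4. Wash the recipient cells in reduced buffer so that they bring little lactate from their starter medium. Inoculate at least three portions, and add buffer alone to three others.
5. Measure lactate and pH at the start and daily thereafter, continuing for about five days if growth is slow.
6. Calculate consumption as lactate in the mock-inoculated portions minus lactate in the inoculated portions at the same time. Rising propionate and acetate would support lactate fermentation.
7. In a separate experiment, compare viable counts in a low-lactate base medium with and without lactate added at the concentration in your supernatant. Match the pH between treatments. This separates the effect of lactate from everything else the donor changed.

If lactate falls relative to the controls, your isolate consumes what this donor secretes. Higher counts with added lactate would also show that it benefits. Give both strain identifiers in your report, and describe the concentrations as culture values.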